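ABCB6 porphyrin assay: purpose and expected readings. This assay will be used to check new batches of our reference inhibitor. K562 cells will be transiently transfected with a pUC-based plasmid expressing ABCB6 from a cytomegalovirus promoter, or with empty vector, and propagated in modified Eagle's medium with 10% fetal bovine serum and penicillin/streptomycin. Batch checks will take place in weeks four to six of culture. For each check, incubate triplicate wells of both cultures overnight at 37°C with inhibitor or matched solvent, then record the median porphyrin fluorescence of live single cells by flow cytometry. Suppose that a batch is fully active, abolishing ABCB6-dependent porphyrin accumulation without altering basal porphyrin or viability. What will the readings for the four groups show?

Let's start with what our comparison needs. Within each culture, matched solvent cancels the vehicle effect. Between cultures, the empty vector accounts for transfection and basal porphyrin. What remains should be the extra ABCB6, so we need to ask whether that difference still exists on the day we measure.

We have transfected transiently with a pUC-based plasmid. Its origin works in bacteria, and nothing described lets it replicate in K562 cells. We also have no selection, because penicillin and streptomycin only suppress bacterial contamination. Expression will peak in the first few days and then decline as the plasmid is diluted, degraded and silenced.

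Could enough survive? At roughly one doubling a day, four to six weeks gives us about 28 to 42 doublings. Even twenty would dilute the plasmid a millionfold, which exhausts a generous starting load of thousands of copies per cell. The extra protein and porphyrin are diluted too. Rare cells may integrate the plasmid, but we are reading the median, and a tiny unselected minority will barely move it.

We might hope that fading expression cancels because the inhibitor and solvent wells come from the same flask. But they have both lost the very signal we wanted to inhibit, and no ratio can recover it. Native ABCB6 does not help, since it is the same in both cultures and this inhibitor leaves basal porphyrin unchanged.

So we expect all four groups to show essentially the same basal fluorescence: ABCB6 with solvent, ABCB6 with inhibitor, and empty vector with either. A fully active batch will look inactive. We should instead transfect freshly and assay at about 48 to 72 hours, or use a selected, verified stable line. Before judging any batch, we should require the solvent-treated ABCB6 cells to be clearly brighter than the empty-vector cells.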